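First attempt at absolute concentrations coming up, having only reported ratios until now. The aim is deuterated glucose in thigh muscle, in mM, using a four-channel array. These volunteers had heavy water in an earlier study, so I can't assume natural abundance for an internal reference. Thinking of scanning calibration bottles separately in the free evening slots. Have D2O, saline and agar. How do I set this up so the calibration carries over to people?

I'd use a thigh-sized phantom plus a small reference vial fixed to the array for every scan. Separate bottles alone won't transfer reliably, because they load the coil differently from a leg.

1. Make a cylinder about 15 to 18 cm across with 1 to 2% agar. Find the salt concentration that matches a thigh's loading before setting the gel, starting near 0.4% NaCl.
2. Add 1 mL of D2O per litre, giving about 110 mM deuterium plus the natural 17 mM. Add it as the agar cools, then seal. Check linearity with bottles containing 0, 0.25, 0.5 and 1 mL per litre.
3. Fix the vial where its signal separates cleanly from muscle. It tracks gain and loading between sessions, and one per element is better still.
4. Use the same sequence and channel combination method throughout, with automatic scaling off. Calibrate the flip angle each session, and map transmit and receive sensitivity in the phantom with the array in the same shape. Keep the room in the same state for evening and volunteer scans, since phantom-derived channel weights assume similar noise covariance. Lighting may add deuterium noise even when switched off, so if noise scans are quieter with its breaker off, arrange with facilities to run both that way safely.
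5. Correct for relaxation in both phantom and muscle. A TR of about 2.5 seconds gives a fully relaxed phantom reference. A room-temperature phantom also gives about 6% more signal than at body temperature.
6. Divide the corrected glucose area by the phantom water area at the same position, each normalised to the vial. Multiply by the phantom's deuterium concentration, then divide by two if your glucose carries two deuterons. Choose voxels with little fat.

You can also still use internal water, and it may prove more accurate because coil sensitivity cancels. Take a predose scan and a saliva or plasma sample, and have its enrichment measured by isotope ratio mass spectrometry. Muscle water deuterium is about 111 M times the deuterium fraction times 0.76, or 13 mM at natural abundance. Body water turns over with a half-life of roughly 7 to 14 days, so volunteers dosed six months ago should be near baseline.

Collect those samples regardless, and compare both methods in your first few volunteers.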